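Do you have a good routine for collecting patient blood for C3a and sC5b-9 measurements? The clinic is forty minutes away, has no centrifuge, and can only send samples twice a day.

I'd collect into K2-EDTA tubes, mix gently and put them straight on wet ice, since EDTA and cold together limit activation in the tube. Avoid serum, heparin and freezing whole blood.

Book draws within the hour before each dispatch, aiming to freeze plasma within two hours, or four at most. Spin at 2,000 g for 10 minutes at 4°C and store single-use aliquots at -80°C. Record draw and freezing times, and treat controls identically.

First, compare immediate processing with two and four hours on ice in a few donors, ideally including patients. C3a usually drifts first. If it does, add nafamostat (Futhan) at collection, or lend the clinic a centrifuge and ship plasma on dry ice.

For assay, thaw once and keep the samples on ice.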